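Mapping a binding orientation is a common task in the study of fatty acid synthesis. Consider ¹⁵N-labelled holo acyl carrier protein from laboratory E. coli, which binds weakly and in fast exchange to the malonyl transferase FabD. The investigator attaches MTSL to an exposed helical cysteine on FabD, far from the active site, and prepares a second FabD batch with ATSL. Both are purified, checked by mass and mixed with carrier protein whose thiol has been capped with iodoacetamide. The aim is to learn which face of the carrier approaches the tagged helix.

The ATSL mixture is an appropriate diamagnetic reference. This analogue becomes suspect when it is the cargo of a flexible phosphopantetheine arm, where it can favour two long-lived states and double peaks. Such experiments call for ascorbate reduction of the MTSL sample. Here, however, the tag sits on the partner's surface, and the arm carries the same cap in both tubes. There is no difference in cargo to alter its motion.

The standard analysis therefore applies. Match the pH, temperature and both protein concentrations, since the enhancement depends on the fraction bound. Confirm routinely that the reference has single peaks and resembles a mixture made with untagged FabD. Measure amide proton R₂ in each tube, initially with delays near 0, 8, 16 and 24 ms, and calculate Γ₂ = R₂(MTSL) − R₂(ATSL).

Plot these values on the carrier structure. A continuous patch of high values identifies the face that approaches the tag. Fully bleached amides indicate only that they pass within roughly 10 Å, perhaps transiently.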